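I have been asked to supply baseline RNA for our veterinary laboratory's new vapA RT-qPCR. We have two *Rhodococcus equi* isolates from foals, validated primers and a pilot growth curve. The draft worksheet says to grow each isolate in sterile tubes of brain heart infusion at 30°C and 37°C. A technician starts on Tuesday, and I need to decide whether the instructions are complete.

The words "sterile tubes" worry me, because anyone here would reach for disposables. Some plastics switch vapA on at 30°C, enough to reduce a contrast of a couple of hundredfold to just a few. Naming a brand will not protect me, since lots differ. I will write "glass" at every growth step, including starters.

Starters will grow overnight at about pH 7, 30°C and 200 rpm. We will dilute to an OD600 of 0.1, with 3 ml per loosely capped 16 mm glass tube and three independent cultures per isolate at each temperature. We will harvest at matching growth phase, confirm that pH has not dropped, and stabilize RNA promptly. A brief spin in plastic is reasonable.

For each gene I will calculate Q = A^(Cq of the 30°C glass culture − Cq of the test), where A is the measured amplification factor, then divide vapA's Q by the geometric mean for gyrB and gapdh. I expect a contrast on the order of a hundredfold. Evidence for the vessel effect is limited, so any plastic lot gets its own comparison with glass at 30°C before we adopt it.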